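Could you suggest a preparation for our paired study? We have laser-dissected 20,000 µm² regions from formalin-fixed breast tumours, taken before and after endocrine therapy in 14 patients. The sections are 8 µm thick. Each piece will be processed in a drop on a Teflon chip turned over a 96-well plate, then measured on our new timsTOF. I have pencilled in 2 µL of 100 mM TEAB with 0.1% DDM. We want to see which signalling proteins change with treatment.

That recipe could make scarce signalling proteins look absent when the preparation lost them. Omit the DDM. In drops hanging from Teflon, identifications tend to be highest without detergent and fall as it is added, even at low doses. There is probably little adsorption to prevent, whichever spectrometer follows.

Cover each piece with 13 µL of plain 25 mM TEAB. Dilute buffer works better, and an exposed 2 µL drop soon dries. Invert over a prechilled plate, heat on a 90 °C block for 40 minutes with its lid off, and cool for five minutes. Add 2.5 µL of trypsin/Lys-C at 10 ng/µL and digest, hanging, for one hour at 37 °C. Add 1 µL of 10% formic acid and spin into conditioned C18 tips at 800 × g for one minute. Search without fixed cysteine alkylation.

Results differ between laboratories, so use spare tissue first. Prepare at least five matched regions each with and without DDM, search the conditions separately, and compare identifications, variability and missed cleavages.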